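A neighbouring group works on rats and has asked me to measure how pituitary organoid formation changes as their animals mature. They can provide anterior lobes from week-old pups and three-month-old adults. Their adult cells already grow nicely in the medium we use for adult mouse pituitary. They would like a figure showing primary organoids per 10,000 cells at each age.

Ordinarily I would put both ages in the working medium, but that could erase the difference they want measured. In mice, the adult mixture suppresses neonatal organoid formation, and paring it down greatly helps pups without detectably affecting adults. That evidence is thin and does not cover rats, so I have to test it.

I will make at least three independent preparations per age. Half of each goes into complete medium, and half into supplemented serum-free DMEM/F12 with only RSPO1, EGF, SB202190 and cholera toxin at our current doses. Density, feeding and counting day will match. My model will include age, medium and their interaction, allowing for shared preparations.

If pup yield rises and adult yield holds, the pared-down medium provides the main comparison. Falling adult yield would inflate the ratio. Should the pattern fail, I will withdraw each factor singly, looking for gains and losses relative to complete medium. I will keep those whose removal hurts and retest that combination at both ages, since single withdrawals can miss redundancy. Finally, I will check that the organoids express SOX2 and lack hormones.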